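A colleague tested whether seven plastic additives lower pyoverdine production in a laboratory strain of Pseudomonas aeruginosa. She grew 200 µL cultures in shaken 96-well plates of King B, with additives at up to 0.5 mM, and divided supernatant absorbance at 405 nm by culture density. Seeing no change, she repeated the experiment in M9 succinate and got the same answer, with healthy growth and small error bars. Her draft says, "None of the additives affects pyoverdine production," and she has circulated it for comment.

Flat readings like these arise either when compounds are inactive or when the vessel already restricts production. Shaken wells can be oxygen-limited, and they can hide reductions ranging from roughly a quarter to most of the pigment. Changing the medium left that possibility untested.

She should retest all seven additives in 50 mL Erlenmeyer flasks holding 5 mL of M9 succinate at about 180 rpm, using the highest screened doses that permit normal growth. Matched plates should run in parallel, with separate solvent controls and at least three biological replicates per format, sampled at comparable growth phases.

After subtracting additive-only blanks and normalizing to density, she should calculate treated-to-control ratios with confidence intervals within each format. Weaker production by the plate controls would point to a vessel limitation. If the ratios disagree, she should report both and run dose responses where the effect appears.

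The evidence for such masking is limited and does not single out oxygen, so her own comparison must decide. Until then, her sentence should read, "No effect was detected in microplate cultures."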